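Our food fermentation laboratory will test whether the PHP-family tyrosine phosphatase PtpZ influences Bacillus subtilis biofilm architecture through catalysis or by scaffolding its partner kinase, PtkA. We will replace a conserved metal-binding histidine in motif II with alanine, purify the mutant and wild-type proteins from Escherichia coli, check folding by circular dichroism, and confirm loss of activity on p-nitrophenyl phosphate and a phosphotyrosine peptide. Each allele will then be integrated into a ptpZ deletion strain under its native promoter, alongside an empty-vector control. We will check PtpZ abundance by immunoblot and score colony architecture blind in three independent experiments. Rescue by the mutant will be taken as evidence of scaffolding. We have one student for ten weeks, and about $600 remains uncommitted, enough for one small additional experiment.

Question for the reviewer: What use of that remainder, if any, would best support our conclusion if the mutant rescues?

Rescue implies scaffolding only if the mutant is inactive inside the colony, whereas the proposal establishes inactivity only for protein purified from E. coli. Several other concerns are already covered. Circular dichroism addresses gross misfolding, the native promoter and immunoblot address overexpression, and the empty vector controls for effects of the integration and its marker.

The remaining difficulty comes from the choice of residue. Removing one metal ligand may weaken metal binding without destroying the catalytic machinery. Such a protein can lose its metal during purification and appear folded but dead. Meanwhile, the usual Bacillus biofilm media are supplemented with manganese to promote matrix production, and manganese is also a cofactor for this phosphatase family. The plates could therefore restore some activity to the mutant. Even slow turnover might suffice over days of growth, particularly if binding to PtkA holds the enzyme beside its substrate. The result would look exactly like scaffolding.

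Repeating the enzyme assays with added manganese would be cheap, but a negative result would still leave activity in the cell uncertain. A second substitution would raise the same question and could disturb the binding surface. A PtkA interaction assay would show contact, which both explanations predict, since the phosphorylated kinase is itself a likely substrate.

I recommend spending the remainder on an anti-phosphotyrosine immunoblot of the wild-type complement, mutant complement and empty-vector strains, harvested from colonies under the scoring conditions. The strains and blotting equipment will already be in hand, so the antibody should be the main cost. Lyse directly under denaturing conditions so that phosphorylation cannot change in the extract. Treat the blot as informative only if the empty-vector strain shows clearly stronger bands than the wild-type complement.

If the mutant restores architecture while phosphorylation stays at the deletion level, I would be reasonably confident of a noncatalytic role, consistent with scaffolding although not proof that PtkA is the partner. If phosphorylation falls toward the wild-type level, residual catalysis remains a likely explanation and the scaffolding claim should be withheld.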